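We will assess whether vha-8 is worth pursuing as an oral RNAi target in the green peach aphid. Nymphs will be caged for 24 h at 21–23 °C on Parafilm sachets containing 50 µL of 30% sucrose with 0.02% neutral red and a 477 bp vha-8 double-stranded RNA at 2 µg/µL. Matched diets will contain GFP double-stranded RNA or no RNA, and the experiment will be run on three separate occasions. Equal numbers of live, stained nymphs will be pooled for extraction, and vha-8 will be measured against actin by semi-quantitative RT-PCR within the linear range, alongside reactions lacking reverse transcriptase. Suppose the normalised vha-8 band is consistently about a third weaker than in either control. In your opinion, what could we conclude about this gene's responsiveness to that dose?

A nymph placed on the sachet first wanders and probes, then settles and drinks intermittently. Handling and a sucrose-only diet will stress it and may shift its transcription, but the control nymphs experience the same day. Selecting live, stained animals ensures that those measured have fed and excludes carcasses with decaying RNA. Their gut cells will have had hours to take up and process the double-stranded RNA, and should still be receiving it close to collection, leaving little opportunity for recovery.

Meanwhile, the RNA waits in the sachet beside neutral red, which can bind nucleic acids and act as a weak photosensitiser. Could it be destroyed before being swallowed? The dye is at roughly 0.7 mM, against about 3 mM base pairs, and is only partly charged near neutral pH. Reversible binding does not cut the backbone, and extensive photodamage is unlikely in a day of ordinary lighting. Even a duplex with occasional nicks can supply small interfering RNAs. Salivary and gut nucleases are a greater threat, but they are part of what oral delivery must overcome. Any such loss would weaken silencing and could not explain a decrease specific to the vha-8 diet.

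At extraction, the nymph also contributes tissues that the RNA barely reached, and possibly undigested RNA that could amplify if both primers lie within the 477 bp fragment. Both would tend to understate the knockdown in responding cells, so neither undermines the observed decrease.

The reasonable conclusion is that vha-8 responds to oral double-stranded RNA at 2 µg/µL, with a modest, sequence-dependent fall of roughly a third in whole-body transcript among feeding survivors after 24 hours. That justifies pursuing it with longer exposures and measurements of survival and fecundity, although it does not yet show protein depletion or harm to the aphid.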